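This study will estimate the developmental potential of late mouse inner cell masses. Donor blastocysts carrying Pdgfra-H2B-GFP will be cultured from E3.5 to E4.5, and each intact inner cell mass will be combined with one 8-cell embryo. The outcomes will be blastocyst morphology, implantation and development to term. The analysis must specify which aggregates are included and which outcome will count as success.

We will place each donor's fluorescent endoderm against the host and record its position before culture. The primary analysis will include only these aggregates, of which around nine in ten should form normal blastocysts. Pooling random pairings would understate donor potential, because endoderm that starts facing outward remains on the surface and makes the blastocyst abnormal. Those embryos implant about as often as the others but fail before birth, so implantation will be a secondary outcome. We will judge potential by development to term among correctly positioned pairs.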